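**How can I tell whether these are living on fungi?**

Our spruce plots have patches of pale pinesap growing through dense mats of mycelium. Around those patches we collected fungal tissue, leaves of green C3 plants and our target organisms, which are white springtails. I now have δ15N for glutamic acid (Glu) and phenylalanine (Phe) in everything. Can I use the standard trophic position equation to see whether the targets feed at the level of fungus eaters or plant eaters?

**Best answer:** Nearly everyone would reach for that equation first, and here it is right. It fails when the consumer is a mycoheterotrophic plant, which raises Phe well above its fungus while Glu hardly changes. Your targets are springtails, and animals largely preserve dietary Phe while raising Glu about 7–8‰ per step.

Go ahead with TP = (Glu − Phe + 8.4)/7.6 + 1. Expect about 2 for plant eaters and 3 or somewhat more for fungus eaters, although predators can score similarly. Check that your fungi fall around 2–3.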